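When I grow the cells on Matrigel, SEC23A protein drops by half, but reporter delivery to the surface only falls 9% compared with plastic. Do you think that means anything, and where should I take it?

It may, because a 9% average can hide a larger defect in high expressers. SEC23B probably copes with modest loads, so losing SEC23A shows mainly under heavy load.

Reanalyze surface/total reporter per cell, keeping bright, unsaturated cells. Call the top fifth on plastic high, split the rest into low and medium, and apply those boundaries to Matrigel. Compare medians in each class, with at least 50 to 100 cells per condition, across three independent experiments. A gap that widens with expression suggests limited export capacity, though endogenous cargo may be unaffected.

Also check that Matrigel carryover isn't inflating your protein assay and causing underloading. Recover the cells with cold recovery solution, wash well, and normalize to a cellular protein such as histone H3. Blot SEC23B and SEC31A alongside to see whether the whole coat falls.

If the drop is real, measure early transport time points and a demanding cargo such as procollagen. Then titrate SEC23A siRNA to 50% on plastic. A similar pattern across classes would implicate SEC23A, and I'd then pursue how the matrix regulates it, starting with qPCR.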